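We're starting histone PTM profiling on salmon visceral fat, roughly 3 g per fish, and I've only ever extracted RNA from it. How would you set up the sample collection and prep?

I'd snap freeze the fat at collection, then start by isolating nuclei before acid extraction. Your main problem is lots of lipid and few nuclei, so pilot 0.5, 1 and 2 g from spare fish, aiming for about 20 µg of histone.

Sample the same site at a consistent time after feeding, and trim carefully, because fat around the pyloric caeca contains pancreatic tissue that contributes proteases and its own nuclei. Rinse in cold PBS, blot, and freeze 0.5 g portions in liquid nitrogen within minutes. Store them at −80 °C, keeping one for RNA, and fix a fresh piece for histology.

Pulverise about 1 g frozen, then Dounce in 8 mL of cold 250 mM sucrose, 15 mM Tris pH 7.5, 60 mM KCl and 5 mM magnesium chloride, with protease inhibitors and 10 mM sodium butyrate to preserve acetylation. Filter through 100 µm mesh and spin at 1,000 g for ten minutes. Salmon lipid stays oily in the cold, so aspirate it and move the pellet to a clean tube. Resuspend in buffer with 0.2% NP-40 for ten minutes on ice, then wash twice without detergent.

Extract in 400 µL of 0.2 M sulfuric acid for two to four hours at 4 °C. Clear at 16,000 g, precipitate with 25% TCA for an hour on ice, and wash with cold acidified acetone, then plain acetone. Dissolve in water, rinsing the tube walls, where histones form a film. Check yield by BCA and purity on a 15% gel. If yield is poor, add detergent during homogenisation to release more nuclei.

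Isolating nuclei can lose histones, so also pilot direct extraction. Dounce in 0.33 M sulfuric acid, spin at 250 g for ten minutes and remove the oil. Remix pellet and supernatant, rotate for two hours at 4 °C, clear at 100,000 g for an hour and precipitate. This suits isolated human adipocytes but may not suit frozen salmon fat, so compare histone bands from equal tissue weights before choosing.

For broad profiling by mass spectrometry, propionylate 10 to 20 µg, digest with trypsin, propionylate again and desalt. For a few known marks, westerns with 1 to 2 µg are simpler. Either way, spread your experimental groups across prep batches.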